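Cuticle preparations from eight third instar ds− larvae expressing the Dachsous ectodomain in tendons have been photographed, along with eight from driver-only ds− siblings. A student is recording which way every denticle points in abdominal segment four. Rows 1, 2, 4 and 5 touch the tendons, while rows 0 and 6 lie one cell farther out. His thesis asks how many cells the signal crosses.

Start from what could turn a denticle. Let P be a row's (anterior − posterior)/total, counting sideways denticles in the total, scored blind and averaged over larvae.

Subtracting the siblings removes the ds− pattern but leaves everything else the construct does:

D = P(ds−, construct) − P(ds−, driver only) = signal + side effects.

Outer rows can shift even when signalling is impossible, so D alone can make one cell's reach look like two. A second equation is needed. Dachsous signals by binding Fat, so expressing the same ectodomain without Fat gives:

F = P(ft−, construct) − P(ft−, driver only) = side effects.

That second baseline is essential because the two mutants start with different patterns. Provided their side effects are comparable, it follows that signal = D − F. With four independent groups, its standard error is √Σ(s²/n), where s² is a genotype's variance and n counts its larvae.

The student should therefore raise both ft− genotypes. His range ends at the last consecutive cell whose confidence interval for D − F lies wholly in the tendonward direction.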